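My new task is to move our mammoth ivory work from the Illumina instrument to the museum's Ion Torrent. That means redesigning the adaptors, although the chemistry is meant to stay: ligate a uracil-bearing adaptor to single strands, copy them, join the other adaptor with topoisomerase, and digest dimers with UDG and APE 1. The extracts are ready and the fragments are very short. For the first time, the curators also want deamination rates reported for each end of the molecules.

Deaminated cytosine is uracil, so an enzyme aimed at my adaptor will also hit the damage I'm meant to measure. That happens in the tube, whichever sequencer follows. Having a copy is no guarantee, since only the ivory strand carries both adaptors until the fill-in after digestion. If I transfer the chemistry unchanged, I may report almost no 3′ C-to-T from libraries with healthy yields, mapping rates and 5′ damage. I know of no explanation for that lopsidedness.

As I'm redesigning anyway, the first adaptor gets a dSpacer, a stable imitation of an abasic site, instead of its uracil. It should be short, HPLC-purified and 5′-phosphorylated. UDG and APE 1 come off the worksheet. Both polymerases must accept uracil, and PCR will begin with a five-minute fill-in at 72°C.

Dimers should stay low, though my poorest extracts may give more than digestion would allow. I'll titrate the input alongside a water blank. Experience with this fix is limited and my adaptors are new, so the first small run must show C-to-T climbing at each end.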